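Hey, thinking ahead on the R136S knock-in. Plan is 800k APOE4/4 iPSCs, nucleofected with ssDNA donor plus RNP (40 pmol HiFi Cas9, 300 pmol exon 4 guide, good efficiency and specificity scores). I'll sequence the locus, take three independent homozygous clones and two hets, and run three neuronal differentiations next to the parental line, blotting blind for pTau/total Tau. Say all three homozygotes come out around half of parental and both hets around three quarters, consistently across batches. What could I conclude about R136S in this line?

The natural reading would be that R136S lowers pTau relative to total Tau in these APOE4/4 neurons, with each edited allele taking off about a quarter of the parental level.

What could undo that is Cas9 cutting a similar sequence elsewhere and creating the mutation that really drives the effect. But consider what that would require. The guide would have to hit a gene affecting Tau phosphorylation in all five independent clones. The resulting indels, which generally vary between clones, would then have to give a full effect in exactly the three homozygotes and a half effect in exactly the two hets. Cells receiving more RNP can have more edits at both sites, but reproducing that pattern would take a very efficient off-target site that also happens to regulate Tau. With a specific guide and HiFi Cas9 delivered as RNP, which is largely gone within a few days, that is remote. A stray mutation would much more likely show up as one clone disagreeing with the others.

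So the straightforward reading holds. With independent clones agreeing across three differentiations and blinded blots, you could conclude that R136S reduces pTau/total Tau at the epitope you probed, in an allele-dose-dependent way, in neurons from this line: by about 25% with one copy and 50% with two.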